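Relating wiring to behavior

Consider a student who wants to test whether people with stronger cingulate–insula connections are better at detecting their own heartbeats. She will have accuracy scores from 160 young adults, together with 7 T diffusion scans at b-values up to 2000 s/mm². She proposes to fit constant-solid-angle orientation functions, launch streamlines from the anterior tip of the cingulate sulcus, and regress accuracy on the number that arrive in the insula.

Her predictor is likely to be mostly zeros. Anterior–posterior orientations dominate the deep frontal white matter and prevent streamlines from traveling sideways, so this kind of tracking misses the route through the extreme capsule in around 70% of people. A zero therefore cannot be read as an absent connection. The remedy is to divide each direction's amplitude by its standard deviation (SD) across participants.

She should begin with ordinary, anatomically constrained tracking from a seed 5 mm across, placed on the white matter surface at the sulcus tip. If the routes to the insula and ventrolateral prefrontal cortex both appear reliably, no correction is needed.

Otherwise, she outlines the crossing region. On the coronal slice containing the tip, a horizontal line runs from the top of the orbitofrontal cortex to the cingulate surface. This is the bottom edge of a square, which is extended equally forward and backward to form a cube. Only its white matter is retained.

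Next she aligns participants so that both voxels and orientations match, for instance using order-6 functions on 362 common directions. She computes the SD for each voxel v and direction d, floors values near zero, and replaces the amplitudes F within the region, in each native space, with

F′(v,d) = F(v,d) / SD(v,d).

After restoring each voxel's summed amplitude, she tracks again without altering any setting. Probabilistic tracking supplies densities, and deterministic tracking lets her inspect the paths. Roughly nine in ten missing insular routes should return.

Whether the extra streamlines follow actual axons remains unknown, so she also tries simple flattening of the region. For each version she counts arrivals in the insula, ventrolateral prefrontal cortex and a lateral target with weak tracer connections. Greater selectivity favors the division, while a tie calls for a sharper model or higher b-values. If she cannot compare them, she reweights only for tracer-supported routes, which include this one.

She then reports the heartbeat regression with both corrected and uncorrected counts, citing macaque anatomy for the pathway itself.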